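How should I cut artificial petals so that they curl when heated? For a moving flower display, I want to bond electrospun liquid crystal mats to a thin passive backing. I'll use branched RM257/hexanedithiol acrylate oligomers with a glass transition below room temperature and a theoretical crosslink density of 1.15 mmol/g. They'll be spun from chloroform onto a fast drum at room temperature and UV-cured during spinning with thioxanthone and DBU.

Cut each petal lengthwise along the mesogen alignment, which is the direction that contracts. To get good alignment, first warm your drum to about 50 °C with an infrared lamp. These oligomers give less distinct, less aligned fibers on an unheated collector, and no cutting pattern repairs that.

Spin one solution with and without the lamp, keeping the rest unchanged. After a dichloromethane wash, compare fiber shape by electron microscopy and orientation by polarized microscopy. Reduce the heat if it proves worse. Otherwise, cut your petals from warm-collected mat and bond them to the backing.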